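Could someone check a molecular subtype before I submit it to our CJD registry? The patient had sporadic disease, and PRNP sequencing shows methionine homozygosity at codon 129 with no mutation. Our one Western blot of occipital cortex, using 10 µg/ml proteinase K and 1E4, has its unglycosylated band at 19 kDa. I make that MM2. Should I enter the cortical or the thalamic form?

Enter "codon 129 MM, PrP^Sc type undetermined", and repeat the digestion before choosing any subtype. Include the band size, antibody and digestion conditions, but do not submit MM2 even provisionally.

Both forms of MM2 presuppose type 2, and ordinary MM1 could explain your blot. With 1E4 at 5–10 µg/ml proteinase K, type 1 can appear at 19 kDa, with 21 kDa prevailing only beyond about 25 µg/ml. Largely protease-sensitive abnormal PrP can also appear at 19 kDa. One unproven explanation is that 1E4 favors a short, weakly resistant fragment that more enzyme destroys.

Here is how to get a type you can register.

1. Split the homogenate equally and digest at 0, 5, 10, 25, 50 and 100 µg/ml for 60 minutes at 37 °C.
2. Take known type 1, known type 2 and non-CJD brain through every dose. Probe one set with 1E4 and another with 3F4.
3. Identify the doses giving 21 kDa, 19 kDa and an empty lane for those controls, respectively. Type your patient only there, which usually means at least 50 µg/ml.
4. Track your band upward through the doses. If it stays at 19 kDa and 3F4 agrees, MM2 is supported. If 21 kDa replaces it, that supports MM1, and the early band does not establish MM1+2. Suspect a mixture only when both survive.
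5. If it fades around 25 µg/ml and 3F4 is negative, enter neither type. Look for protease-sensitive PrP^Sc by immunohistochemistry, phosphotungstate enrichment with and without digestion, or thermolysin histoblotting, always beside non-CJD tissue. A five-step 1E4 ladder would instead suggest variably protease-sensitive prionopathy.

The shift is documented in very few brains from one laboratory, so its frequency is unknown and your own controls should set the cutoff. If type 2 holds up, use the neuropathology to choose between the cortical and thalamic forms.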